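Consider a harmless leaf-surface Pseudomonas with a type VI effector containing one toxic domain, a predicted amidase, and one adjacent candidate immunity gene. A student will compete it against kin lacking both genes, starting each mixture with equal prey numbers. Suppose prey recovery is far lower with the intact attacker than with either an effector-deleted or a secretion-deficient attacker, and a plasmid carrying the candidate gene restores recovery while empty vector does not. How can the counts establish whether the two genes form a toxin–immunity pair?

The inference follows from what determines a colony count.

1. Let N be the starting number of prey and G their net growth factor without this effector. Against the effector-deleted attacker, recovery is C0 = N × G. The prey retain their immunity to the strain's other effectors, so those do not obscure the comparison.

2. Let S be the factor by which the effector changes recovery. Against the intact attacker, C1 = N × G × S. With matched inocula and conditions, dividing gives S = C1/C0.

3. Calculate S separately for prey carrying empty vector and prey carrying the candidate gene. Each then has its own baseline, which accounts for a plasmid's ordinary effect on growth.

4. Check the secretion-deficient attacker. Recovery near C0 shows that the harm requires the type VI apparatus.

5. Interpret the ratios. S falls well below one only if the effector is active, enough of it arrives, and the prey are susceptible. A low value therefore establishes all three at once. A return towards one with the candidate gene establishes protection.

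This also shows where kin assays can fail. If S were near one in unprotected prey, the count could not reveal which requirement was missing. One secreted, functional Aeromonas domain spares kin lacking its immunity gene, for reasons still unknown. A result like that would call for confirming secretion and testing expression in another species. If the domain proved toxic there, mapping would move to that species, with stronger induction and an attacker stripped of other antibacterial effectors.

Here, however, the effector's only toxic domain already harms kin, and the single candidate gene restores their recovery. No domain or immunity gene is left unexplained. Whatever the enzyme's precise target, and whether or not other species are sensitive, killing and rescue have been shown in the same prey.

The student should report the two ratios with their controls and assign the pair from self-competition.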